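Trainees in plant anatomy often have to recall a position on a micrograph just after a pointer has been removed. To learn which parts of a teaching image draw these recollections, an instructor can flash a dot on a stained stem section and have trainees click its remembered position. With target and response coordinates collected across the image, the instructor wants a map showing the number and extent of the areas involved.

A micrograph contains many boundaries and junctions, and a fit with a handful of prototypes will compress them into however many points were requested. Relocating those points to conspicuous corners still risks an undercount. Plotting the raw clicks helps little, since one act of recall barely disturbs a uniform scatter.

Let the errors build through iterated reproduction. Begin with some 500 random locations. Allow one second of viewing and one of delay, and shift the image before each answer. Each answer becomes the stimulus for a trainee who has not served in that chain. After about 20 generations, confirm that the distribution is stable, then smooth it with Gaussians about 0.04 of image size wide.

Read the result as a graded landscape, probably concentrated near edges and vertices. Any tally of peaks belongs to that exposure and kernel width, so report both. Evidence specific to micrographs is thin, so check that peaks recur in separate halves of the chains and under different smoothing.

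Responses also collect wherever recall is merely precise. Before calling a region attractive, test whether errors at neighboring positions share a direction more often than chance.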